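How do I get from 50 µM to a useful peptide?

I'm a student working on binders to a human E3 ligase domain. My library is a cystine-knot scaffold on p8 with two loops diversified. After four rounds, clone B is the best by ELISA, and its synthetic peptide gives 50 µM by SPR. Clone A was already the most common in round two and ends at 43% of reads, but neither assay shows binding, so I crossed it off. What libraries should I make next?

Put A back on the list and work on both clones. Label A as strongly enriched, unconfirmed and provisional. B is already near the weak end of what your assays can see, so A could bind below their limits while avidity carries it through successive rounds. B's head start also says little about which will finish better. A may yet prove to be a growth artifact, and there is too little evidence to give odds, so test it as you go.

Begin by titrating A phage until you have a usable readout, then see whether peptide B inhibits it. Inhibition points to an overlapping site, but a negative result does not exclude a different one.

Next, let selection map A for you. Place an NNK codon at each non-cysteine position, one at a time, including the loops your library left alone. Sequence the pooled variants before and after about two rounds of panning. If a residue's frequency at a position goes from F0 to F1, its score is (F1−F0)/(1−F0) when it rises and (F1−F0)/F0 when it falls. Positions that resist change may matter for folding or binding, while preferences in untouched loops hint at contacts you can develop. Pan without ligase in parallel. If that changes neither recovery nor preferences, cross A off again.

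Now make the libraries you asked about. Freeze the two original binding loops and completely randomize each remaining loop separately. Remain on p8, because monovalent display could lose the very binders you are trying to improve.

Only then test about ten improved clones on p3. Those with ELISA signals over twice background become templates for p3 libraries, with promising secondary loops fully randomized and the original loops doped at 70:10:10:10, which mutates each residue about half the time. Should none be detectable, do more on p8 or switch parents.

Finish with SPR on several folded synthetic descendants. Clones that look alike by ELISA can differ in Kd by well over tenfold.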